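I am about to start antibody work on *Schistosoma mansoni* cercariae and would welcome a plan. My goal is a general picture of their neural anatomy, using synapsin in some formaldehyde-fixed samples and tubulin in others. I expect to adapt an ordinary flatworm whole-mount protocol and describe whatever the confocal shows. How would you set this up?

First, see whether your protocol includes Proteinase K. If so, cross out that whole stage, along with its SDS and post-fixation. It harms synapsin staining in these larvae, and it often makes the nerves vanish from a tubulin stain while the protonephridia still glow. You could easily mistake that for a complete picture. My best guess is that the enzyme cuts the epitopes, but I can't exclude the other two components.

Your tubulin samples need no further change, so fix them for the customary 20–25 minutes.

Give the synapsin samples a full 2 hours in artificial pond water with formaldehyde at a final 4%. Next comes their own permeabilization, 20 minutes in PBS plus 1% SDS, which works whatever lies behind the loss. Rinse, block and incubate with the *Drosophila* synapsin monoclonal. For a cleaner signal than Alexa Fluor secondaries provide, use a peroxidase conjugate at 1:100 for 2 hours at room temperature, wash for another 2 hours, and develop with 1:50 fluorescein tyramide.

You should see the cephalic neuropil, cords and commissures. Run your first batch this way, with no protease.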